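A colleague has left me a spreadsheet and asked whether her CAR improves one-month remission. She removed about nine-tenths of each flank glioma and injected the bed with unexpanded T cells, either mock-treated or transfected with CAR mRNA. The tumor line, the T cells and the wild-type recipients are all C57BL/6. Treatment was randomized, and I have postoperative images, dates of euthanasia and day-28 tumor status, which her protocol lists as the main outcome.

Each remission in this sheet arises from some combination of surgery, host defenses, ordinary T cell activity and the receptor. With unexpanded human cells injected onto a small xenograft remnant, activity unrelated to the CAR can clear nearly everything. I would then want tumor burden during days 2–8 as the main outcome.

Her system is syngeneic and immunocompetent, though. There are no human effectors and no donor mismatch with the tumor, so that expectation does not carry over. Whatever surgery and host immunity contribute is represented in her randomized mock arm. I'll analyze the endpoint she specified.

First I'll check the postoperative images for comparable residual burden. Then I'll count tumor-free animals at day 28 out of all those randomized, treating earlier euthanasia for tumor growth as failure. I'll run a two-sided Fisher's exact test and give her both remission proportions, their difference and its 95% confidence interval. If the interval is wide, I'll explain which benefits remain plausible. Nothing in this design calls for replacing her endpoint.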